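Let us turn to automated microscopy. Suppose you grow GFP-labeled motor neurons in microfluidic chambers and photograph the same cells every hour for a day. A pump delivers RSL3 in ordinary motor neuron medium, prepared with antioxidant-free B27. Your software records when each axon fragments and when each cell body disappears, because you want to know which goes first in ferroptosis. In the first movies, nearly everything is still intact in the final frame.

Read the recipe for what is in that pump, and remove any β-mercaptoethanol during treatment. Motor neuron media often contain about 0.1 mM. Flush the tubing and chambers too, and check for other thiols and antioxidants.

You may object that mercaptoethanol supplies cysteine, whereas RSL3 hits GPX4 further down the pathway. Yet the thiol can protect anyway, perhaps by scavenging radicals, although that mechanism is unproven. Your uneventful movie therefore cannot establish that the neurons are resistant, however many cells you track.

Laboratories disagree about this effect, so test it. Seed matched devices from one differentiation, and perfuse them with or without the additive. Cover roughly 2 µM to below 1 nM RSL3 in twofold steps. Express survival at 24 hours relative to vehicle in the same medium, making sure those controls stay healthy.

Then choose your imaging dose from the curve without mercaptoethanol. Verify that 1 µM liproxstatin-1 prevents the death, and check BODIPY-C11 oxidation in unlabeled neurons, because GFP overlaps with the dye. Now you can ask whether axons go first.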